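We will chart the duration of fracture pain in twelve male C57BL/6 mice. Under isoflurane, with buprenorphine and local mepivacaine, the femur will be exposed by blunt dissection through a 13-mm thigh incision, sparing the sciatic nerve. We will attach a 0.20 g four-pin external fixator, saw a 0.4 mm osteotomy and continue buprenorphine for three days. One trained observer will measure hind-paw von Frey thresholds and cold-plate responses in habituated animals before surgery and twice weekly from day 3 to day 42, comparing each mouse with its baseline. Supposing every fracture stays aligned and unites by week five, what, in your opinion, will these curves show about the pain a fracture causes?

Comparing each mouse with its baseline measures the effect of everything done to it: skin incision, muscle dissection, four drilled pins, a fixator left in place and the osteotomy. Hind-paw tests detect sensitisation at a distance from the thigh, and cannot identify which injury produced it.

The main question is whether the surgery without the osteotomy could produce a substantial part of the signal. A small skin wound usually sensitises for days to about a week, which would affect only the earliest readings. This operation goes considerably deeper, however. Separating and retracting thigh muscle can sensitise the rodent paw for weeks without overt nerve damage, so sparing the sciatic nerve does not remove the problem. The pins also injure periosteum, cortex and marrow, and continue to irritate moving muscle and skin. Meanwhile, stable fixation suppresses movement of the bone ends, a major source of fracture pain. The surgical contribution could therefore rival that of the osteotomy in both size and duration.

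Residual buprenorphine is a smaller concern. It may blunt the day 3 reading, but is unlikely to determine a six-week curve.

The curves will most likely show lowered mechanical thresholds and increased cold responses lasting several weeks, possibly beyond union. They will describe hypersensitivity after the whole operation, and will not establish how long the fracture itself hurts. Mice with an uncut femur may well show much of the same course, so sensitivity remaining at day 42 could not be called persistent fracture pain. The study needs a sham group with identical exposure, pins, fixator and drugs but no osteotomy, ideally alongside an anaesthesia-and-analgesia-only group. The difference between osteotomy and sham curves then estimates what the fracture adds, with weight bearing providing a useful measure of pain on loading.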